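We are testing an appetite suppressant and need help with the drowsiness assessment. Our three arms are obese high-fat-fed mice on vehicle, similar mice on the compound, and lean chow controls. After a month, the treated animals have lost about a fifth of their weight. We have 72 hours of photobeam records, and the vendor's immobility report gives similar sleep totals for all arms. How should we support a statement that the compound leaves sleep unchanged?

Hold that statement until you have measured sleep directly. Obese mice ordinarily sleep an hour or two longer each day than lean ones, and beam immobility can conceal this at 20, 30, 40 and 50 seconds alike. Your matching vehicle and lean totals are therefore a warning. A treatment effect could be hidden too, although the evidence concerns diet in male C57BL/6J mice and does not cover your compound.

1. Relabel the present endpoint as locomotor activity, using each animal's counts per light phase and two-hour interval. Say that sleep remains undetermined, since diet can affect it without an equivalent effect on movement.
2. Record EEG/EMG in all three arms with the beams running, and base your claim on EEG-scored sleep.
3. Confirm that the vehicle animals maintain their usual weight gain in the recording setup.
4. Subtract EEG sleep from beam-scored sleep for every mouse, then average by arm and phase. The treated average minus the vehicle average is the error in your drug comparison. Use the vendor's report in future only if this is well below the smallest effect you care about.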